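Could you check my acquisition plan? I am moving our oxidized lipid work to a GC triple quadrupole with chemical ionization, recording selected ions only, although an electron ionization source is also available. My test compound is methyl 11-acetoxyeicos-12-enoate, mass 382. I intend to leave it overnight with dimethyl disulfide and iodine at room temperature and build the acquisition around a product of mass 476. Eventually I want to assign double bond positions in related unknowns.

Build the acquisition around a neutral mass of 370, and extend the reaction to four days. Your acetate is allylic and hardly reacts overnight. Given longer, it mainly exchanges acetate for methylthio, forming two positional isomers that remain unsaturated. A window at 476 misses them on any instrument.

Start with full scans, since chemical ionization may protonate or fragment these products. Include the tris(methylthio) compounds, mass 464, as secondary targets. Expect about a quarter tris products against somewhat over half thioethers, but measure this yourself, because the supporting evidence is narrow.

Next, confirm the thioethers by electron ionization. Add 86 to each group flanking the allylic unit. Yours weigh 185 and 99, giving m/z 271 and 185. Report overlapping isomers as a mixture.

For unknowns, such ions fix only three carbons. Hydrogenate an unhydrolyzed aliquot over Adams' catalyst, acetylate, methylate, and find the oxygen by alpha cleavage. The remaining two carbons carried the double bond.

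Reserve bis(methylthio) targets for free alcohols, and avoid acid hydrolysis afterward, which destroys those adducts and leaves mostly thioethers.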